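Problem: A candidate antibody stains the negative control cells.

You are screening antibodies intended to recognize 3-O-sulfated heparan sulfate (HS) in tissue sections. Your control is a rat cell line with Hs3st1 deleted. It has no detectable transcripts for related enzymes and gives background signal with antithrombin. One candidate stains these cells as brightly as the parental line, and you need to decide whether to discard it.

Possible cause: The control may still carry the epitope. Antithrombin reports only a subset of 3-O-sulfated motifs, and a negative transcript assay cannot exclude the others. Well over half of the modification may survive such a deletion. Support for that estimate is narrow, so characterize the control before rejecting the antibody.

Remedy:

1. Treat about four million parental cells and four million knockout cells separately with protease. Add a carbon-13-labeled recovery standard, isolate HS by anion exchange, and desalt it.
2. Spike in carbon-13-labeled oligosaccharides representing several 3-O-sulfated motifs. Cleave with heparin lyases I and II, and afterward add labeled disaccharide standards.
3. Tag the fragments with 2-aminoacridone and request LC-MS/MS of tetrasaccharides as well as disaccharides. Make this explicit, because many 3-O-sulfated sites resist complete cleavage and a routine service will overlook them.
4. Calculate amount = (native peak area / standard peak area) × standard added. Compare the lines for every 3-O-sulfated species and for their total.
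5. Verify recovery, and look for changes in N-, 2-O- and 6-O-sulfation that could also affect staining.

Interpretation: If some species persist, the line is a negative control only for those it lost. Motifs outside your panel remain unknown. If mass spectrometry is unavailable, record only that staining does not require Hs3st1-dependent, antithrombin-binding HS. Even after a partial drop in staining, the remainder could depend on 3-O-sulfate.

Further checks: See whether heparinase removes the signal. If so, test binding and competition with synthetic oligosaccharides matched except for one 3-O-sulfate. A difference indicates a preference for that motif, though added charge might explain it. Failure of antithrombin to block staining settles nothing about motifs it cannot bind. For candidates whose staining does fall, restore active and catalytically inactive enzyme in parallel. Recovery with only the active enzyme implicates its products despite any residual sulfation.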